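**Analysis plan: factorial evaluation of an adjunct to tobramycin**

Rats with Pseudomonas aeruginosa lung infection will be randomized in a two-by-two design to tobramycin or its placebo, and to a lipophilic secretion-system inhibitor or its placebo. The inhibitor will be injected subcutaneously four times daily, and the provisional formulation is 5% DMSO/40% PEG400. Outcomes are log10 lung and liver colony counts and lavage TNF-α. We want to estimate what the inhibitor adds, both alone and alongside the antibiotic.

The provisional formulation will be replaced before randomization. PEG400 at this strength inhibits P. aeruginosa, and the mixture can reduce organ burden and inflammation away from the injection site. All four arms would receive it, so no factorial contrast could reveal benefit that it had already supplied. Whether this occurs in rat lungs is uncertain, and any substitute also needs testing.

1. We will try the inhibitor in 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, verifying pH, tonicity, sterility, content and stability.
2. Nutrient-matched growth curves will screen the blank vehicle for slowed growth.
3. Infected rats will receive blank vehicle or equal-volume saline by the planned route and schedule. Acceptance requires each outcome's shift to be small against the anticipated inhibitor effect, allowing for its confidence interval.
4. The main experiment will include a fifth, saline-only arm. We will fit antibiotic, inhibitor and interaction terms to the four factorial arms and report vehicle versus saline separately.

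If DMSO or PEG proves unavoidable, we will minimize cumulative exposure and enlarge groups for the smaller detectable benefit.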